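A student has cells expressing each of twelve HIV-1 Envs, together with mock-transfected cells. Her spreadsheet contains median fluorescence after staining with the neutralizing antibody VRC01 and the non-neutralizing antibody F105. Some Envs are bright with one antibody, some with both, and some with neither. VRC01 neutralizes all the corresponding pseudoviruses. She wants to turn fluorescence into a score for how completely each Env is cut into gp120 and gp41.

The doubly dim Envs have been probed only at the CD4 binding site. Model fluorescence as background plus expression × epitope availability × a detection factor. Subtracting mock and dividing VRC01 by F105 cancels expression, leaving relative availability. Shielding can push both availabilities toward zero despite efficient cleavage and retained neutralization, so the quotient becomes noise.

The denominator must therefore track expression from another site. Measure 2G12 and PGT121, and call one that binds M. Using mock-subtracted values, calculate PGT151/M and F105/M separately. Because PGT151 favors cleaved trimers, high and low values respectively, judged against cleaved and uncleaved controls, support cleavage.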